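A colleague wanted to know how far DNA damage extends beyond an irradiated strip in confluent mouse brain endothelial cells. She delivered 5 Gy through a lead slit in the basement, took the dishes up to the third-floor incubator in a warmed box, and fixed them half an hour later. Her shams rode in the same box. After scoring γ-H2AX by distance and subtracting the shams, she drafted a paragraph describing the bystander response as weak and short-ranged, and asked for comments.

The scoring is reasonable, but the profile probably underestimates the undisturbed response because the cells went upstairs alive. One might expect sloshing to spread the signal farther. However, cells appear to regenerate it as they pass it along, relying on messengers such as ATP that collect in the still medium just above them. Mixing probably dilutes that layer, and damage can fall even millimetres from the strip. Her shams cannot account for this, since they had no radiation-induced signal to lose.

She should repeat the exposure with dishes kept warm and untouched in the irradiator until fixation, without a medium change. A second set should make the usual trip. Both sets need their own shams and the same fixation time. Over a band chosen beforehand, such as 1.5–3 mm, the handling bias is (stationary irradiated − stationary sham) − (carried irradiated − carried sham), using percentages of positive nuclei.

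Evidence for the effect is limited and supplies no correction factor. Until she has measured it, her draft should call the values probable underestimates and drop "weak and short-ranged".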